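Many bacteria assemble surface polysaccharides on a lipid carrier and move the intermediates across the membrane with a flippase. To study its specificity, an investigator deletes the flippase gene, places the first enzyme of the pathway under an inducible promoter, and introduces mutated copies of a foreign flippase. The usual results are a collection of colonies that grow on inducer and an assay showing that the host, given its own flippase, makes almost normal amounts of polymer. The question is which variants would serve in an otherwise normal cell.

Such colonies arise because induction starts a pathway that kills the cell unless its intermediates are cleared. Any variant that clears enough of them forms a colony, even if it makes only a fraction of the normal polymer. The plate therefore records that a threshold was passed, and that threshold belongs to the engineered host.

The nearly normal polymer assay seems to show that the wild type is only slightly more demanding. However, it describes cells with an efficient flippase and does not measure what a weak one needs for survival. Hits may cluster just above the threshold, and a limiting later step may conceal a larger precursor supply under native control. Neither explanation is established, but the practical risk is that most hits will not transfer.

Begin by discarding survivors without polymer and retransforming the remaining alleles, which establishes rescue under selection conditions. Compare their polymer per cell mass, colony size and cell shape with both the wild type and the selection host carrying the native flippase. Treat low yield as a warning even when growth looks convincing.

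The decisive test requires a second strain, with native control of the first enzyme and an inducible native flippase at another site. Keep this spare copy induced, so that suppressors gain no advantage, while installing each variant at the native flippase locus behind the original promoter and ribosome-binding site. Plate serial dilutions of every construct with and without inducer, alongside native and unmutated foreign controls. Score colony size and the ratio of uninduced to induced counts. Finally, remove the spare copy from successful strains to rule out leakiness, and check that polymer production continues.

Report the two backgrounds separately, because no general factor converts one result into the other. The concern disappears when the original selection already used native expression and gene dosage.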